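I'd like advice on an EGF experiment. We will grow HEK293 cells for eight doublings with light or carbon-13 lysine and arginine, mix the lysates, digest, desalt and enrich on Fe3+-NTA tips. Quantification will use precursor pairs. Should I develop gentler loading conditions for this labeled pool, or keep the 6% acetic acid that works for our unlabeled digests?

Incomplete incorporation is the common concern, but eight doublings should be ample. Labeling ahead of a binding step does resemble a real trap, because attachments can change molecular behavior. A fluorescent tag on a yeast wall-building enzyme, for instance, partly masks a mutant's division defect.

Such effects need added bulk, charge or greasiness. TMT adds a chemical group, and phosphopeptides bearing it can pass through Fe3+-NTA in 6% acetic acid. They call for 0.5%, near pH 3, and a recovery measurement with labeled material. Your label only replaces carbon atoms with heavier ones, leaving the peptides' shape and charge as they were. Keep the 6% buffer, load your normal amount, and wash and elute as usual.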